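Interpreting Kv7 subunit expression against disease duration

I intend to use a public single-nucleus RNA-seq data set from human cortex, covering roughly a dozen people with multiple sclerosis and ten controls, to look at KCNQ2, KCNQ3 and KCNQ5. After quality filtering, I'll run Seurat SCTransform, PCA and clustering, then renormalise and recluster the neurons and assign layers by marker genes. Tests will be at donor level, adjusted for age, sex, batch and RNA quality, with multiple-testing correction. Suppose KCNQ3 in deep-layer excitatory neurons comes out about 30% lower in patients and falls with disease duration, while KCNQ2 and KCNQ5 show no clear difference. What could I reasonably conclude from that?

A KCNQ3 transcript begins as a long precursor in the nucleus, is spliced and exported, and is then translated or degraded. Isolating nuclei leaves the cytoplasmic share behind, so the counts largely reflect nascent and recently made RNA. That loss occurs in patients and controls alike and mostly cancels when the same gene is compared in the same cell type. To create a 30% deficit by itself, disease would have to shorten the transcript's nuclear residence by roughly that much. This is possible, but less likely than reduced production.

The remaining RNA must then survive the post-mortem interval and be captured. Poorer patient tissue could lose signal from long, intron-rich genes. However, RNA quality and batch are adjusted for, and KCNQ5, another very long gene, shows no clear fall. A general capture problem large enough to explain the result is therefore unlikely.

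Finally, each nucleus must pass filtering and be assigned to a group. Neurons that have died contribute nothing, and a shift among deep-layer subtypes could lower the average without changing any individual cell. That would require a large shift between subtypes with quite different KCNQ3 levels. The best-recognised excitatory loss in multiple sclerosis is in the upper layers, so this is a secondary concern, readily checked by comparing summed raw counts per donor within each deep-layer subtype.

The reasonable conclusion is that surviving deep-layer excitatory neurons have about 30% lower nuclear KCNQ3 expression in patients, with lower levels in longer-standing disease. The duration trend is more tentative, since it rests on a dozen people sampled once, and duration tends to track age. KCNQ2 and KCNQ5 could still have smaller, undetected changes. The result fits reduced Kv7.3 availability, but showing less channel protein, less M-current or a causal role in progression would require protein measurements and functional experiments.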